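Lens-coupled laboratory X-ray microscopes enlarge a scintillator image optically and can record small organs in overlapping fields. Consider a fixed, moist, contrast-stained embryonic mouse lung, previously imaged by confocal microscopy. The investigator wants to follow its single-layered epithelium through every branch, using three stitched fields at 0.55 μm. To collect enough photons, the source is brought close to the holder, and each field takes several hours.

Wrap the specimen tube in layers of reflective Mylar before scanning. Whatever provides the magnification, a nearby source delivers radiant heat that can soften edges and deform thin epithelia. Settling time does not stop this input, and neither drift correction nor stitching restores a collapsed wall. Mylar reflects the heat with little X-ray loss.

To build the mount, place the lung in just-melted cocoa butter in a plastic straw about 4 mm across. Once it sets, apply a few snug turns of film over all three fields, fastening them outside the imaged region. Check clearance through 360 degrees, equilibrate, and repeat one projection after several minutes. Persistent movement warrants extra layers or more source distance.

The butter supports the tissue and keeps it moist. Its crystallinity leaves the background smooth in absorption images, so start with intensity-based segmentation. Strongly phase-sensitive settings may behave differently.

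Shielding rests on limited qualitative evidence and is best checked on a spare, scanned wrapped before unwrapped. Confirm the epithelium histologically and compare lumens with the confocal images, because even sharp scans can show shrunken tissue.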